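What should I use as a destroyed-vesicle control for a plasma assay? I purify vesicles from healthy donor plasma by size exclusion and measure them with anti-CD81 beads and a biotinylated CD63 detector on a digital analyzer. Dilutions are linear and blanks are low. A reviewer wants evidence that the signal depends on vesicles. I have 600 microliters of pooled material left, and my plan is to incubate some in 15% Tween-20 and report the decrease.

Use about 20 minutes of sonication alone. With 15% Tween-20, your reading could approach three times its starting value.

A bead lights up whenever it captures something carrying both CD81 and CD63, whether that is a whole vesicle or a patch of membrane. Tween-20 probably produces several such patches per vesicle. Signal disappears only when disruption goes far enough that the two proteins seldom share a piece, so brief sonication is not dependable either.

1. Make matched aliquots from your pool, and add no detergent.
2. Keep one untreated and sonicate the others for 5, 10, 20 and 30 minutes. You need this series the first time because sonicators deliver different amounts of energy.
3. Keep the tubes cool throughout to limit protein damage.
4. Load the same vesicle input for every condition, and include a blank in the run.
5. From average enzymes per bead, calculate remaining fraction = (treated − blank)/(untreated − blank).
6. Select the shortest treatment at which the signal flattens out close to the blank.
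7. If possible, run CD81-only and CD63-only assays. Both antigens should remain detectable, since ruined epitopes would also erase the paired signal. Disruption is not a negative control for those single-protein assays.

Tween-20 may still be useful if you later want more sensitivity. Titrate it from 0 to 15%, starting with an untreated reading below one-fifth of the upper quantification limit. Run treated material at matched input and at a further three- to fourfold dilution. Check the assay chemistry with detergent-matched blanks and recombinant protein curves, and treat vesicle calibrators exactly like samples to avoid inflated concentrations.

Support for these expectations is limited, and fragmentation has been inferred rather than seen, so show the reviewer your own time course. Recheck for other antibodies or unpurified plasma, and do not assume that Triton X-100 behaves like Tween-20.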